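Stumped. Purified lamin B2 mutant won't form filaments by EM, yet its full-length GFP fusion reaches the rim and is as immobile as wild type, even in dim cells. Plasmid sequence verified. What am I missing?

My best bet is the farnesyl anchor. Lamin B2's farnesylated CaaX motif attaches it to the nuclear membrane, which can hold a poorly polymerizing mutant at the rim and keep it immobile. Both readouts can be fooled the same way, so their agreement doesn't contradict your EM. Dim cells argue against overexpression aggregates, but not against anchoring.

This isn't established for B2, but it's quick to test. Change the CaaX cysteine to serine in both wild type and mutant, and compare those two at similar expression, since losing the anchor itself weakens rim targeting. Score localization at 24 and 48 hours, and FRAP like compartments. A mutant that is now more mobile or cytoplasmic than its matched wild type suggests the anchor was compensating. Also extract with 0.5% Triton plus 150 to 500 mM NaCl to compare solubility.

If that isn't it, consider these:

- Endogenous lamins may hold the mutant, since a subunit that can't build filaments alone may still join existing ones. Mix purified mutant and wild type at 1:3 and 1:1 and repeat the EM, ideally labelling the mutant to confirm incorporation. Then repeat the FRAP in cells lacking B-type lamins, with lamin A/C knocked down too. Mobility that rises for the mutant alone would support rescue.
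- The defect may be specific to your in vitro conditions. Run wild type alongside with identical construct boundaries, check folding by circular dichroism, and try stepwise dialysis from urea across a few pH and salt conditions.
- Your FRAP may be too short. B-type lamins exchange over hours, so two flat curves at ten minutes can hide a large difference. Follow recovery for two to three hours, with a known assembly-dead mutant for comparison.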